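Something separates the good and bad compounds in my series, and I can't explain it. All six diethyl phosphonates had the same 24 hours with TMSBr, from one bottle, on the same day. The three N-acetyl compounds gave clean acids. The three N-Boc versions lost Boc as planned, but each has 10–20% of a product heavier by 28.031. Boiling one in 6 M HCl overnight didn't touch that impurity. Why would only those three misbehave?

My best bet is N-ethylation. TMSBr releases two equivalents of ethyl bromide from each diethyl phosphonate, and losing Boc exposes a nitrogen that can react with it during those 24 hours. The acetamides stay protected. The extra 28.031 is C2H4, which fits either an N-ethyl compound or leftover monoethyl ester, but overnight boiling in HCl should have hydrolyzed the ester.

Check with a proton spectrum or HSQC. An N-ethyl CH2 appears near 3.0 to 3.3 ppm, with its carbon around 40 to 50 ppm. An ester CH2 lies near 3.9 to 4.1 ppm, with its carbon around 62 ppm, and couples to phosphorus.

For the repeat, trap the ethyl bromide, since the amine may not stay protonated even without base. On a small portion, try 3-mercaptopropyl silica and triethylamine (3 to 4 equivalents each) in dry acetonitrile under nitrogen. Base alone could worsen alkylation. Add about 8 equivalents of TMSBr at 0 °C and stir at room temperature. Filter and evaporate as soon as deprotection is complete, then add aqueous methanol, washing the silica with it too. Desalt before NMR, because triethylammonium mimics N-ethyl.

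If the compounds tolerate it, as your boiling experiment may already show, simply refluxing the precursors in 6 M HCl removes both protecting groups while keeping the amine protonated.

The ethyl group won't come off by any practical treatment, so the existing batches need ion exchange chromatography or preparative HILIC before you compare their activities.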